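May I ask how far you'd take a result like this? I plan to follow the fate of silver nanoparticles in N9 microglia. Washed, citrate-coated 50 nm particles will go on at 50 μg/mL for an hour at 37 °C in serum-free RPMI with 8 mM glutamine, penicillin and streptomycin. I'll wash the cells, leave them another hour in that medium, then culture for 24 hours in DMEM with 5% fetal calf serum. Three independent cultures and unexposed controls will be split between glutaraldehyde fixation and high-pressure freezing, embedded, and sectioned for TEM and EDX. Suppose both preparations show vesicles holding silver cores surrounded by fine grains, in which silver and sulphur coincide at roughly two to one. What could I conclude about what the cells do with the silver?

The silver's first chance to change comes in the exposure medium. Washing removes most ions from the stock, but RPMI supplies chloride, cystine, methionine and a little glutathione, so sulphide might conceivably form before uptake. However, you have about 0.46 mM silver against only micromolar free thiol and no added sulphide. The sulphur in cystine, methionine and penicillin is not readily released in an hour or two. Aggregation and a little surface chloride or adsorbed thiol are likely, but extensive halos of sulphide grains are not. The wash and chase then remove most free particles, so the retained silver spends the long incubation mainly inside cells.

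Preparation is the next opportunity, because soluble silver can move or precipitate during glutaraldehyde fixation and dehydration. Finding the same structures after high-pressure freezing makes that explanation unlikely. Both sets of sections could tarnish during prolonged storage in air, but this should be negligible with prompt examination. The ratio also helps: silver bound to protein thiols would give about one silver per sulphur or less, whereas an atomic ratio of two to one in dense grains fits Ag₂S.

Finally, some silver never reaches the detector. Exported ions leave with the medium, and diffuse protein-bound silver may be extracted or fall below EDX sensitivity. That prevents a mass balance but does not undermine the grains you see.

You could reasonably conclude that the microglia take the particles into vesicles, where they partly dissolve and the released silver reprecipitates nearby as silver sulphide, most likely Ag₂S, within about a day. The remaining cores show that conversion is incomplete. Lattice spacings or electron diffraction would confirm the phase. I would describe this as intracellular sequestration in a very insoluble form, consistent with detoxification, while leaving open the fraction converted, the sulphur-supplying pathway and whether the cells are actually protected.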